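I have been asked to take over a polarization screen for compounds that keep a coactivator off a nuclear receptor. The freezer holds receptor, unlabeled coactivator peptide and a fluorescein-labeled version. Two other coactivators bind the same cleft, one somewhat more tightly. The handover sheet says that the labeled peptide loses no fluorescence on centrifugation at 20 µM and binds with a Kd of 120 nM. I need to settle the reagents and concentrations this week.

My first question is whether this peptide makes a workable tracer. Labeling the peptide one wants to block goes wrong when the dye makes it insoluble, or when it binds so weakly that a useful signal takes a great deal of protein. In either case I would label a tighter partner from the same cleft and keep mine unlabeled as the displacement control.

The handover sheet settles both points. The labeled material stays dissolved far above working concentration, and 120 nM is tight enough. Switching coactivators would cost a synthesis for little gain, so I will use what is in the freezer.

I want half the tracer bound. Total receptor is Kd × f/(1 − f) + f × L, so with f at 0.5 and tracer L at 10 nM, I need 125 nM. I will recheck that in plates with DMSO, then titrate the unlabeled peptide to a few micromolar and look for a sigmoidal fall toward free-tracer polarization. After that I can screen, confirming hits by pull-down.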